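A count misleads when the route into it favours some cases over others. Where emergency department deaths are billed as outpatient visits, inpatient records omit heart attack patients who die soon after arrival. Mortality looks lower than it is, and collecting more such records cannot help, because each passes through the same gate.

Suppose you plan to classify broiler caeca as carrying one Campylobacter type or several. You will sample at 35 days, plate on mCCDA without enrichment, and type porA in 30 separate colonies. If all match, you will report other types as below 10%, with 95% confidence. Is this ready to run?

This plan also has a gate that may admit unevenly. Separate colonies are the inpatients, and the remaining growth goes unrecorded, so mixed caeca would pass as uniform. Unlike a billing rule, the reason for exclusion is unproven, and you must measure what is missing.

Your limit covers only pickable colonies. Matching picks often miss a co-dominant type on the same plate, and can all belong to a minority type. Amend the plan as follows.

1. Mix the sample, freeze one portion and plate another.
2. Pick any isolates needed, then harvest all growth, including confluent areas.
3. Extract DNA from the harvest and, with bead beating, the frozen portion. Dilute tenfold initially.
4. Amplify the porA short variable region in triplicate, include blanks, and sequence deeply.
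5. Report abundance from direct reads and culturability from the harvest.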